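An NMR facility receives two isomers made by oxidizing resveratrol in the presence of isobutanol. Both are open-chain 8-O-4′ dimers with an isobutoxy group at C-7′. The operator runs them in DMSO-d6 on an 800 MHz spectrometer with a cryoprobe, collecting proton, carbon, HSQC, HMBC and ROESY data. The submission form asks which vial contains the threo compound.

A quick report based on proton couplings could give both vials the same configuration, because these ethers have practically equal H-7′/H-8′ couplings in DMSO-d6.

**1. Should the high field or the absence of a 7′-hydroxyl rescue the coupling rule?**

Neither helps. Couplings do not depend on field strength, and the gap disappears in ethers as well as alcohols. Conformational averaging is the suspected reason. The ROESY data will also fail to distinguish the pair.

**2. Which data answer the request?**

The operator should compare C-7′ and C-8′ under matched conditions and call the isomer with both signals about 0.5–1 ppm higher threo. In these ethers, expect C-7′ near 84 ppm and C-8′ near 82 ppm. That order is the reverse of the alcohols' order, so each signal must be identified through HSQC and HMBC.

**3. How firm is the conclusion?**

It is a provisional relative assignment. Rerunning both in acetone-d6 may support it if the proposed threo isomer shows the larger coupling. That solvent separates the corresponding alcohols by roughly 1 Hz, but it is untested for ethers.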